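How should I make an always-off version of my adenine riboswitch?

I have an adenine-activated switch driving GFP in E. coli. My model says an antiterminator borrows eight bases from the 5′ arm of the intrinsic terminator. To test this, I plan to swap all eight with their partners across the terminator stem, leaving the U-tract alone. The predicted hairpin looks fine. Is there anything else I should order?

Order smaller mutants too. As few as four flipped pairs at the loop end can impair a terminator despite unchanged pairing, GC content and U-tract, so yours could be stuck on.

Flip one pair, then two, then three and onward, separately from each end of the shared segment. Also clone every version, including wild type, without the aptamer and the antiterminator's upstream strand. Tolerance varies, so let these controls show which hairpins still terminate normally. Among those, rely on the smallest mutants whose full switches stay dark with and without adenine.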